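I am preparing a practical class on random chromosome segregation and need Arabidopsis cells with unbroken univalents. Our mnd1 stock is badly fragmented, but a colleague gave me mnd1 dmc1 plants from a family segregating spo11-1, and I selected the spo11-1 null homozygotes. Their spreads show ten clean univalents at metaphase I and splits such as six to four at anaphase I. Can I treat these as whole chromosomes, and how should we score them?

Yes, you can. Neat univalents are misleading when meiotic breaks have formed and remain unrepaired, because the pieces can stay attached to a sister chromatid until anaphase II. Your plants lack SPO11-1, which is needed to make those breaks. The fragmentation in mnd1 depends on them, so that source of concealed damage is absent, and your first-division slides will serve.

Have the students choose well-spread anaphase I cells in which all ten chromosomes can be assigned to a pole. They should record each split, noting the plant, and tally cells with laggards or overlapping chromosomes separately.

For random segregation, the probability that k chromosomes reach a given pole is C(10, k) / 1024. Combine mirror-image classes, since the poles are interchangeable. About a quarter of cells should split five to five, and about two fifths should split six to four. Compare the counts with these expectations using a chi-square test, pooling the rare extreme classes.

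In the handout, explain that these chromosomes are whole because programmed breaks were never made.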